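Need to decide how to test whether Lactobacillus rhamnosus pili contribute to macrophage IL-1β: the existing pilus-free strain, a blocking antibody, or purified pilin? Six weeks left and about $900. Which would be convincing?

Use the pilus-free strain against its matched parent. It tests whether pili matter on the whole bacterium, and you already have it. Purified pilin shows only that the protein can stimulate cells, with endotoxin as a confounder, while an antibody can opsonize the bacteria and raise or lower the response regardless of whether it blocks the pili.

Spend the first week confirming pilus status and piloting MOIs of 3, 10 and 30. Infect for an hour, wash, add gentamicin, and collect at 6 and 18 hours. If IL-1β is weak, prime with 100 ng/mL LPS for three hours. Then run four independent experiments at the best settings, leaving a week spare. Allow roughly $500 for an uncoated ELISA kit and the rest for LDH reagent and consumables.

Plate the inocula and early cell lysates too, because pili promote attachment, and less IL-1β could simply reflect fewer bacteria taken up. Lower counts alone won't prove that, since bacteria can also signal from outside the cell. Spinning both strains onto the cells and comparing at matched uptake helps distinguish delivery from signaling. If you can't match uptake, block it for both strains with cytochalasin D, verify the block by plating, and see whether IL-1β falls.

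The most convincing addition would be a complemented strain or a second independent mutant, so request one now, especially if yours is a spontaneous variant that may lack other genes. The antibody is worth adding only if someone can give you validated Fab fragments and a matched control.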